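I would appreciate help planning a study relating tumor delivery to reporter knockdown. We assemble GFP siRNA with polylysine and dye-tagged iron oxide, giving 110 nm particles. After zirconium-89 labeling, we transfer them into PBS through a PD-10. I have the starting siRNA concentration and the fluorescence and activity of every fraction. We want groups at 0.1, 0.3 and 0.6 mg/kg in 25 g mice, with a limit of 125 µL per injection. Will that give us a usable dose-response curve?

That depends on how much properly dispersed material reaches the syringe. Your column step can generate aggregates around a micron across, even from a good stock. If you inject the pool directly, part of the nominal dose may lodge in the lungs and never reach the tumor. Filter first, and choose the dose levels once you have assayed the filtrate.

1. Make a practice batch with nonradioactive zirconium, taking DLS readings after labeling, desalting and filtering. Use the least chelator that labels well, because an excess can enlarge particles to about 200 nm and rule out filtration.
2. Condition the PD-10 with about 25 mL PBS. Apply the sample, elute in 0.2 mL portions, and combine the best portions sharing both signals, about 1 mL altogether.
3. Put this through a sterile 0.22 µm PVDF syringe filter, budgeting for a loss of around 20%.
4. Accept the practice batch only if it has one size population and a polydispersity index below about 0.3. An agarose gel should show free siRNA with heparin and none without.
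5. Repeat with zirconium-89 and check purity by TLC. Measure activity per milliliter in the filtrate, and find its concentration from a fluorescence curve of the same particles with known siRNA content. It may be twenty times weaker than your stock.
6. Use volume = dose per kilogram × body mass ÷ filtrate concentration, and confirm that the lowest dose carries enough activity to image.

Your top group needs 15 µg in 125 µL, so the filtrate must contain at least 0.12 mg/mL siRNA. If it falls short, lower the dose range or rehearse a more concentrated preparation. Plot knockdown against the doses actually given.

Experience with this procedure is limited to one platform, and better distribution is an inference from better size. Measure your own recovery before ordering animals.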